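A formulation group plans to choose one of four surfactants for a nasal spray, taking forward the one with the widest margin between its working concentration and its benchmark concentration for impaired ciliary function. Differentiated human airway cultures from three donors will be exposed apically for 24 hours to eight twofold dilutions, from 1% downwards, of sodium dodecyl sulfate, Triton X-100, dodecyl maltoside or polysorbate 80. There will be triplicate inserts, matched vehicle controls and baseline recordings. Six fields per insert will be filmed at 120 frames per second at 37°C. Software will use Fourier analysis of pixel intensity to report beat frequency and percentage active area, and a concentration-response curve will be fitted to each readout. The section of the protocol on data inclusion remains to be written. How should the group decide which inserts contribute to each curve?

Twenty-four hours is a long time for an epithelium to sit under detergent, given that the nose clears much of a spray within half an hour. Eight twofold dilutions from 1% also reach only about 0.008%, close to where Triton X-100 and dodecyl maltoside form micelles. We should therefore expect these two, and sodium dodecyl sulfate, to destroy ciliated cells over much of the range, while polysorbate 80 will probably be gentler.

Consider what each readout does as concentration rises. At first, active area should fall as cilia stop. Once the tissue breaks up, however, loose cells and debris may move enough to register as activity, complete with a plausible frequency. Both numbers come from the same pixel fluctuations, so neither can vouch for the other. A lethal concentration risks looking milder than the one below it.

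We therefore need to know whether each filmed insert survived, by some means other than the camera. The group should measure resazurin reduction against matched vehicle controls, and call an insert destroyed when it falls below a cutoff fixed in advance and enzyme leakage or histology agrees. Those inserts are excluded from both curves and reported as cytotoxic, which counts against the surfactant when margins are compared. Surviving inserts keep their active area values even near zero, because that is the impairment being sought. Their frequency is fitted only where attached cilia visibly beat.

Since even 0.008% may be damaging, the group should try it first and extend the series downwards if too few concentrations would leave living tissue.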